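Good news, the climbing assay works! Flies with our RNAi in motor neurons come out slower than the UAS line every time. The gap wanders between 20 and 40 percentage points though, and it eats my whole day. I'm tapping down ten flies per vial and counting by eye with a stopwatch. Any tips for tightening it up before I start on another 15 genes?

Film several vials at once and score them afterwards. Fix six to ten empty vials in a rack against an evenly lit white background, mark a line at 8 cm and put a phone on a stand. Drop the rack onto a foam pad three times from a fixed height, so that every genotype gets the same knock, and count from a still frame ten seconds later. If nearly all the controls have crossed by then, choose an earlier frame and keep it for the whole screen. Measuring each fly's height in Fiji will pick up milder defects.

Much of your wandering gap is probably sampling noise, since one fly in ten is worth ten percentage points. Run three trials a minute apart, average them and treat the vial as your replicate, aiming for eight to ten vials per genotype from at least two independent crosses. Use one sex, a narrow age range such as five to seven days, uncrowded cultures and the same temperature and time of day. Allow at least 24 hours after CO2, preferably 48, and ten minutes to settle in the test vials.

Before scaling up, add the driver crossed to a control hairpin, such as mCherry or luciferase RNAi, in the matching background. GAL4 lines can climb poorly on their own, and comparison with the UAS line alone won't reveal that, so check your current result against this control too. Put it in every rack, rotate positions and express each result relative to that day's control. Your UAS control should also be outcrossed, so that it carries one copy like the experimental flies.

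For the 15 genes, I'd run three staggered batches of five, with coded vials and your current RNAi as a positive control once it's confirmed. Each batch should take an hour or two to film. Save the individual UAS controls and a second, independent hairpin for the hits.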